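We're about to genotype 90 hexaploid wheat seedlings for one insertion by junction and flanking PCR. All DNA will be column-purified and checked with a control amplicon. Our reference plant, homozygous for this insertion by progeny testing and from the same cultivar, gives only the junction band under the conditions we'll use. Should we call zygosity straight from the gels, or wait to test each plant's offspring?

Bad DNA causing missing bands is what most people would fear, and your control amplicon covers that.

A subtler issue with scoring by size is that a related molecule can stand in for the intended one. In wheat, flanking primers deprived of an intact target sometimes copy the equivalent stretch of another subgenome, so that homozygotes show two bands and pass as hemizygotes. For that to happen, however, the primers must make a product when both target alleles are interrupted. Your reference plant presents exactly that test, with the same related copies and the same reaction conditions, and they make none.

Call the plants from the gels, then, and save yourself a generation. Score junction-only seedlings as homozygous, those with both bands as hemizygous, and flanking-only seedlings as wild type, and pot up the ones you need.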